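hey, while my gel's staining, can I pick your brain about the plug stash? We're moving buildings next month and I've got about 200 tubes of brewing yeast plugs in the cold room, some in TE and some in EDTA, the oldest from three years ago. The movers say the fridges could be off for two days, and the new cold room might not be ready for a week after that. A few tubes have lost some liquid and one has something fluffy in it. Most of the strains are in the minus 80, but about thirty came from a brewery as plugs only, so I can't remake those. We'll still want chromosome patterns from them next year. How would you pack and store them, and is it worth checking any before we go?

I'd move them all into 0.5 M EDTA, pH 8, and they should be fine. Properly lysed plugs keep for years in it and tolerate nine days at room temperature. The TE ones are more vulnerable, so change those first. Use screw-cap tubes filled nearly to the top, sealed and boxed with an inventory. Don't freeze them or use dry ice, since freezing wrecks the agarose.

Split each of the thirty brewery strains between two tubes, take one set yourself, and borrow fridge space for it. The rest can travel in a cool box, kept off the ice packs.

Give the low tubes fresh EDTA, as plugs that are still plump are usually fine. The fluffy one is probably mould, so bin it if the strain is in the freezer. Otherwise, rinse the plugs, treat overnight at 50 °C with 1 mg/mL proteinase K in EDTA and 1% sarkosyl, and store separately.

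Yes, I'd run a sliver of all thirty now, plus a few of the oldest TE and dried ones. That gives you their patterns whatever happens, and time to ask the brewery for cultures if any are smeared. Wash the slices in TE or running buffer first. And check the plan for the minus 80, because that's your backup for everything else.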